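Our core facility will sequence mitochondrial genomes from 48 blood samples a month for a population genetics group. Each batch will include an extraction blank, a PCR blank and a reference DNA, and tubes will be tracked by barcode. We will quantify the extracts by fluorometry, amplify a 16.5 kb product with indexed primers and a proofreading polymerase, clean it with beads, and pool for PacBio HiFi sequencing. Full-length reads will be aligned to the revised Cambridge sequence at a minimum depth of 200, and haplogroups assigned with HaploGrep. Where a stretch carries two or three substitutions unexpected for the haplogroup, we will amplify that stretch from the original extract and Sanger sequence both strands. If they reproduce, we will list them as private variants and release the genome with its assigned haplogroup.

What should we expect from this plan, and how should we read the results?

I would expect this to give reliable genomes, and I would read the confirmed substitutions as real private variants.

A cluster of unexpected substitutions has traditionally raised suspicion of an artificial mosaic, in which one fragment of a genome came from somebody else's tube. That suspicion belongs to genomes assembled from many separate amplicons. Here each read spans essentially the whole molecule, so the unusual stretch is physically linked to the variants defining the haplogroup. Indexing before pooling also leaves little opportunity for chimeras between samples, and a contaminated extract should show two sets of full-length haplotypes. A swap of whole tubes would escape that check, but it would not create such a cluster, and barcode tracking addresses it.

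Nuclear copies of mitochondrial sequence are another candidate, particularly because a short Sanger amplicon can pick them up. However, few could support a 16.5 kb product, and mitochondrial templates greatly outnumber them in blood. A nuclear copy is very unlikely to dominate both the long reads and a separate reaction with different primers. Polymerase and sequencing errors are similarly unlikely to survive a consensus of 200 HiFi reads and then recur from the original extract.

The haplogroup tree is itself incomplete, so some unexpected variants are normal, especially in the control region or in poorly sampled populations. They may lower a HaploGrep score or leave the assignment at a broader branch without implying a faulty sequence. I would be less confident about homopolymer lengths and low-level heteroplasmy, but your release decision does not rest on either.

Go ahead as planned. When the batch controls behave and the substitutions reproduce on both strands, list them as private variants and release the genome with its assigned haplogroup.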